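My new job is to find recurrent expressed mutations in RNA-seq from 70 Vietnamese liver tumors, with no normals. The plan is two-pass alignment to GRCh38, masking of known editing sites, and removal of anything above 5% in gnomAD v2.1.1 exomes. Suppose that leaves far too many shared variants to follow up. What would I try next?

My instinct is to drop the cutoff to 1%. But a threshold acts only on things that have been given a number. If the reference has no entry for something, it slips through at every setting, and the precision of all the other entries is no help.

So a common inherited allele without a record would stay on my list, and by appearing in many patients it would look like my best discovery. Tightening the cutoff would shorten the list while preserving its most misleading members.

In GRCh38 tumor exomes, moving to v4.0 can remove roughly a quarter more coding and splice variants, probably through differences in liftover, indel calling, coverage and quality control. RNA has artifacts of its own, so I can't assume that figure or that explanation for my excess. I can test it, though.

I'll normalize one set of calls and annotate it with both releases, leaving missing values as missing. The gain is 100 × (new removed − old removed) / old removed. If omissions are responsible, the newly removed variants should mostly have been blanks before. Then, still at 5%, I'll discard anything common in current gnomAD exomes or genomes, ExAC, 1000 Genomes or a Vietnamese panel, using ancestry-matched frequencies. Anything still unlisted gets labelled "frequency unknown", and needs matched normal DNA before I call it somatic.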